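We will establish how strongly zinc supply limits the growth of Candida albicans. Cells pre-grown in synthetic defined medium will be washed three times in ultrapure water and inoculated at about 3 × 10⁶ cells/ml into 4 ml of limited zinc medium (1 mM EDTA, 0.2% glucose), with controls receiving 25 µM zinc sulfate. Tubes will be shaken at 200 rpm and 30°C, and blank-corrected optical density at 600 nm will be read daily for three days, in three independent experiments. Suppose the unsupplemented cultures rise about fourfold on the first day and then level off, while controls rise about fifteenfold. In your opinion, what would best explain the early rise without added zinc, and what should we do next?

Cells grown in synthetic defined medium accumulate zinc, notably in the vacuole, and water washes do not remove these internal stores. A fourfold rise represents roughly two doublings of biomass, which stored zinc could reasonably support before being diluted to a limiting level. Contaminating zinc should contribute little with 1 mM EDTA present.

Dead cells do scatter light, but they do not grow, so their persistence cannot account for a fourfold increase. Any later death would leave the explanation of that first day unchanged. The controls reach fifteenfold on the same glucose, so the lower plateau reflects zinc shortage.

The early rise is therefore best explained by real growth on zinc carried over inside the cells. Next, we should deplete those stores by pre-growing cells for about a day in limited zinc medium, then wash and reinoculate them at the same density with and without 25 µM zinc. The unsupplemented rise should largely disappear while supplemented cultures grow, giving a truer measure of dependence on external zinc.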